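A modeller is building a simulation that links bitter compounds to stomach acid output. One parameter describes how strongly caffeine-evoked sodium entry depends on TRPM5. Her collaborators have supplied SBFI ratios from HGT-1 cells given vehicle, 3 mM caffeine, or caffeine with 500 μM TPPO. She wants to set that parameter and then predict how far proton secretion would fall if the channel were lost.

Start with what makes up each ratio, R. Let B be the baseline, A the caffeine increment, f the fraction of that increment blocked, D the drug's own signal, and X any other interaction between the compounds.

R(vehicle) = B

R(caffeine) = B + A

R(combination) = B + (1 − f)A + D + X

The obvious estimate, [R(caffeine) − R(combination)]/A, therefore equals f − (D + X)/A.

With 500 μM TPPO in HGT-1 cells, D is about A, and the combination lies near B + 2A. The estimate is then near −1, although most of caffeine's effect requires TRPM5. Nicotine makes D negative, exaggerating block, while 9-phenanthrol introduces spectral overlap.

Blocker-only wells let her compare combination minus blocker with caffeine minus vehicle. This removes D but leaves X, so inhibition may stay hidden. TPPO's behaviour is established only for this dose and line, and titrating it alone could reveal a dose without a shift.

Knockdown avoids both drug terms, which gives the procedure:

1. Silence TRPM5 and TRPM4 separately beside mock and non-targeting controls, verifying by qPCR.
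2. Give every group vehicle and caffeine, so that each has its own B.
3. Record every five minutes at 340/380 nm excitation and 500 nm emission. Since A is only a few percent of B, use six wells per condition and at least four independent experiments.
4. At 30 minutes, calculate r = R(caffeine)/R(vehicle) − 1.
5. Estimate dependence as 1 − r(knockdown)/r(control), remembering that partial silencing may understate it.
6. Confirm that neither histamine nor caffeine in sodium-free buffer produces a rise.

This parameter describes fluorescence, so sodium amounts need an independent measurement, such as elemental mass spectrometry. Secretion must also be measured directly. Expect knockdown to remove half or more of the sodium response but only about a tenth to a third of secretion.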